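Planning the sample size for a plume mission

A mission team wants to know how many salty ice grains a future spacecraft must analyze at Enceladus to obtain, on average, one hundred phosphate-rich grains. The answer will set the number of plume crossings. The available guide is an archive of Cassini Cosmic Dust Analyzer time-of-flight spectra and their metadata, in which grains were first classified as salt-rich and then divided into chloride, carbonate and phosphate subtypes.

The required sample is 100/p, where p is the phosphate share of salty grains. Taking p from the entire salt-rich archive will probably make that sample nearly three times too large.

The reason lies in how recording began. The analyzer triggered either on the impact charge or on an abundant ion reaching the multiplier. In the second case, that ion and all lighter ones went unrecorded, which for salty grains usually meant losing Na⁺ at 23 u. Chloride and carbonate grains remain identifiable from cluster peaks. Phosphate grains lack those clusters and apparently fall out of the class. Demanding strong signals or coverage of the phosphate peaks does not help, because the gap is at low mass.

1. Determine each trigger mode from the metadata or the presence of the early lines, and tabulate it against subtype.

2. Measure f, the impact-triggered share of salt-rich spectra. Expect roughly a third. If all k phosphate spectra are impact-triggered, the chance probability is f^k. If most are, use the binomial tail.

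3. Where the association is strong, keep only impact-triggered spectra in both counts. For k phosphate spectra among N salt-rich ones, p = k/N, with standard error √[p(1−p)/N]. Use an exact binomial interval for small counts, and carry its limits through 100/p.

4. If the plan also needs ratios between subtypes, recount each subtype within that same subset.

5. Repeat the calculation with the unrestricted fraction as a conservative low value of p, and state whether the mission still meets its goal.

The supporting events are few, and the mechanism has not been directly tested. Check it by cropping impact-triggered spectra just after Na⁺ and classifying them again. Also search ion-triggered spectra outside the class for peaks at 125, 165 and 187 u. Finally, the correction assumes that all subtypes trigger on impact equally readily. If phosphate grains do so more often, p will be too high and the planned sample too small.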